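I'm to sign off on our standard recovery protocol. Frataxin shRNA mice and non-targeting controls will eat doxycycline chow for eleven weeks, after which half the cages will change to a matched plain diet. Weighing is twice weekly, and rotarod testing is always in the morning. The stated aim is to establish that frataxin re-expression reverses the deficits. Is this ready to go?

The diet change is doing double duty, since it frees the gene and clears a drug. My controls show what clearing that drug does to a healthy animal. They can't speak for a sick one, and illness often lowers the dose an animal can tolerate.

With doxycycline there is a specific reason to care, as it interferes with mitochondrial translation. Frataxin-deficient mice might perk up merely from losing it, and I'd report too large a rescue, backed by a convincing genotype × withdrawal term. Labs disagree on this and the mechanism is only suggested, so I'll have to check it here.

I'm sending the protocol back for a new primary comparison: shRNA-resistant frataxin AAV against empty vector, with doxycycline maintained in both. We need a pilot to find near-normal expression that the heart tolerates, plus some healthy mice given vector to reveal toxicity. We'll randomize after deficits emerge and follow for twelve weeks, with baseline, early and final tissue protein measurements. The plain-diet group stays as a comparison, but the claim about frataxin will rest on mice that never leave the drug.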